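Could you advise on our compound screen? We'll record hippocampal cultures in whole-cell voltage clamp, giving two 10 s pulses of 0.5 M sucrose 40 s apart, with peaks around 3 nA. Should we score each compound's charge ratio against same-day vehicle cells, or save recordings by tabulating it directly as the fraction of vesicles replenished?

Your first stimulus could change the sensitivity of your second measurement, and such changes masquerade as biological effects. Blue light meant to activate a protein can, for instance, dim one colour of a luciferase sensor and imitate signalling.

Your sensor is the patch recording. Worsening access would shrink the second current, making even inactive compounds appear to limit replenishment.

Choose the vehicle comparison. Sucrose alone can raise access resistance, about twofold at your interval on the little evidence available, so uncorrected ratios are only relative measures. Measure resistance with a 5 mV hyperpolarizing step about 100 ms before each pulse. Before accepting a hit, check that its resistance changes and current sizes resemble the vehicle's, since larger currents suffer more.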